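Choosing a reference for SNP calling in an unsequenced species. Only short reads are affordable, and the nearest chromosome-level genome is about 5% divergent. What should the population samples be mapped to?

I would map to the related chromosome-level genome. At 5% divergence most genes and much other unique sequence will align, and you gain the chromosome coordinates needed for linkage analyses and selection scans.

Try three or four samples with BWA-MEM first, checking properly paired reads and the fraction of the genome covered at mapping quality 20 to 30. If recovery is poor, try NextGenMap, which tolerates divergence well. Then substitute your species' confident majority alleles into the reference with bcftools consensus and remap, repeating two or three times. Draw on all populations so that none is favoured, and substitute only SNPs so that the annotation coordinates remain valid.

Call samples jointly, masking repeats and removing sites with over twice the median depth or strong heterozygote excess, which often indicate collapsed paralogues. Below about tenfold coverage, use genotype likelihoods in ANGSD. Keep callable invariant sites for diversity estimates, which may still run low because the most variable regions map worst.

A de novo assembly is better if much of the genome fails to map or you need species-specific sequence. In that case, sequence one individual to about 60-fold coverage and order its contigs against the relative with RagTag. At about 1% heterozygosity or more, try several assembly settings and prefer a contiguous result whose length and heterozygosity after mapping its reads back match the k-mer estimates, since separately assembled alleles hide SNPs. Either route borrows the relative's chromosome structure, so check any striking regional signal for a possible rearrangement.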